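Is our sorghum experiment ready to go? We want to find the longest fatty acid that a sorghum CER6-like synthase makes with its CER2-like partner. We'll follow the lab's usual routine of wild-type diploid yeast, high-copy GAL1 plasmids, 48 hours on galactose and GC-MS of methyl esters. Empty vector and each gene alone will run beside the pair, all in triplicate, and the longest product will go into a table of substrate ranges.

The usual objection is that yeast's own fatty acids could be credited to the plant pair, but your three controls take care of that. What remains is that you mean to report a maximum after trying one way of growing the cells. How far an enzyme goes in a foreign host can depend on how it is expressed and cultured, so the longest product observed is only a lower bound on its reach.

For maize pairs, your routine raises the amount of very long chain fatty acids but leaves them ending at 28:0, the host's limit. Those pairs reach 30:0 with a constitutive promoter and a longer culture in glucose. Nobody knows why, and galactose works for Arabidopsis pairs, so I can only suspect that sorghum will follow its close relative. If it does, your table will be at least two carbons short, and the partner will seem to affect yield alone.

I would add one arm before starting, since the regime may determine whether you see extension. Clone both genes behind GPD (TDH3) on high-copy plasmids, and grow your diploid in selective glucose at 30°C for 72 hours, with the same controls. Confirm with standards that traces of 30:0 and longer are detectable, and score length separately from amount. A longer peak unique to the pair in this arm would show that the routine was hiding it. Repeat in a second diploid, and list the result as the longest product detected under the stated conditions.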